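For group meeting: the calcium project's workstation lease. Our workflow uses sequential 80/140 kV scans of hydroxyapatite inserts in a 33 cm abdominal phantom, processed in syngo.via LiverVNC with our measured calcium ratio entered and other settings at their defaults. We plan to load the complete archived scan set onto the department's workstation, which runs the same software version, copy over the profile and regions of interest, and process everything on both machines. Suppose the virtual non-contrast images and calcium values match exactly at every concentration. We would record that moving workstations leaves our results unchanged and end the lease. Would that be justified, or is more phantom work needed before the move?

What is actually being claimed? Only that the same scans give the same results on another workstation. So I trace those scans from acquisition to the final number.

Could sequential scanning, beam hardening or noise in a 33 cm phantom distort the calcium values? Yes, but those effects are already fixed in the archived images. Both machines receive them equally. Rescanning would add variation without testing the move any better.

Could the transfer drop a series or mismatch the 80 and 140 kV pairs? That should show up as a missing or different output. You are processing the complete set, so no awkward subset escapes the comparison.

What about the profile? The measured ratio might fail to copy, or local defaults might differ. But the ratio directly controls how much calcium is subtracted. A wrong value should change the results, especially in the denser inserts. Any other setting that matters for these scans should likewise break the match.

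Could agreement be empty because LiverVNC was designed for iodine? Its thresholds or tissue assumptions might limit accuracy for hydroxyapatite. Yet any such limitation would belong to your existing workflow, and you are not claiming to have validated its accuracy. You are also comparing whole images and values across concentrations, so one clipped reading could not explain the agreement.

Do the copied regions hide anything? They remove placement differences, which is what this test needs. And since both machines process the source scans, you are comparing real calculations.

I find no risk that survives an exact match, and I am confident the conclusion would be justified. Record that the move leaves results unchanged for this software version and profile, and end the lease. No further phantom work is needed.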